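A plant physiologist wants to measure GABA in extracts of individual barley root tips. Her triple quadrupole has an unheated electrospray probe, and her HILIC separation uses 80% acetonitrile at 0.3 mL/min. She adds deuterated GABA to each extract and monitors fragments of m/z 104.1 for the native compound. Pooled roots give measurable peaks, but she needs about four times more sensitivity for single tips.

**1. Most people would first turn up the nebulizing gas. Why might that fail?**

In an unheated, acetonitrile-rich spray, more gas or faster LC flow can shift an amine into [M+ACN+H]⁺. Total signal may grow while 104.1 fades away.

**2. How can she tell whether this is happening?**

She should collect full scans through the column, measuring 104.1 and the adduct at 145.1 as she varies both flows and strengthens drying. The effect has little documentation across analytes, so she cannot assume GABA shows it.

**3. What should she do if 145.1 stays dominant?**

She should use it as the precursor, since declustering may recover little and switching can give a severalfold gain. She should select skeletal fragments, which are more selective than solvent loss, hold the source settings constant and calibrate against deuterated GABA's adduct. Pooled extracts let her compare slopes, matrix factors and concentrations between precursors. At single-tip levels, she needs accuracy within ±20% and CV no greater than 20%. If 104.1 works better in extract, she keeps it.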